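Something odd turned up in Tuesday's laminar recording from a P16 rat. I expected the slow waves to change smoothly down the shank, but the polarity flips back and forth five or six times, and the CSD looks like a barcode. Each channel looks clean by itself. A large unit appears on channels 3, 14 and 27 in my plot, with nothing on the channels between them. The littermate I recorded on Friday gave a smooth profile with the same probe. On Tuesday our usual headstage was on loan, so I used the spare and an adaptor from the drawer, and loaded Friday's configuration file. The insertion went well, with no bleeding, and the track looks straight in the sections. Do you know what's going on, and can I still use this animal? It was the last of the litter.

This is almost certainly a channel mapping error, and the animal should be usable. The spare headstage and adaptor probably route the sites differently, so Friday's configuration plots good signals in the wrong order. Channels 3, 14 and 27 are probably neighbours on the shank, and the CSD looks striped because it exaggerates every jump between misplaced channels.

Here is how I'd recover it:

1. Back up the raw files, then photograph and label the spare headstage and adaptor, including their orientation if they are still connected.
2. Trace each site through the probe, adaptor and headstage pinouts to its recorded channel. Check whether Friday's map was applied to the saved data or only to the display, since you may need to undo it first. Watch for numbering that starts at zero in one place and one in another.
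3. If that map fails, try the version with the connector rotated 180 degrees, where it fits both ways.
4. If the adaptor is undocumented, check it pin by pin with a multimeter, with the probe and headstage disconnected. Alternatively, lower the probe slowly into saline through Tuesday's hardware and note the order in which the channels make contact.
5. Replot the data. The unit should occupy adjacent sites, and the slow wave should change smoothly, usually with one main reversal. Then recompute the CSD and rerun any spike sorting that used the old geometry.

If you can't recover the wiring, estimate the order from the recording by placing the most strongly correlated LFP channels next to each other. Use shared spikes as an independent check, and Friday's profile to tell top from bottom. That should support broad comparisons of superficial and deep activity, but be cautious about fine CSD features and report that the order was inferred.

Should one or two channels still look wrong afterwards, check their impedances and interpolate across them before calculating the CSD. Save the corrected map under the headstage and adaptor names for the next time yours is on loan.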